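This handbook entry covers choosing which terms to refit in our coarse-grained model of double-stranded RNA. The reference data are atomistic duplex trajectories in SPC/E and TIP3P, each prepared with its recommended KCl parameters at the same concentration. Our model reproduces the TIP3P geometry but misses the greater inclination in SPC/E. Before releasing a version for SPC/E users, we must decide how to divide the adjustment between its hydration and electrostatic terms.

1. Postpone refitting hydration, because the references also differ in potassium parameters. SPC/E's K⁺ binds phosphates and the major groove more, and probably causes most of the gap.
2. Simulate each water with the other's ions at fixed box size and ion count, because this separates the causes.
3. Count K⁺ within about 3.5 Å of RNA, since equal concentrations can hide unequal binding.
4. Assign the average inclination change from swapping ions to the ion-related terms, leaving only the remainder for hydration. Repeat for other duplexes, because evidence that the split transfers is lacking.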